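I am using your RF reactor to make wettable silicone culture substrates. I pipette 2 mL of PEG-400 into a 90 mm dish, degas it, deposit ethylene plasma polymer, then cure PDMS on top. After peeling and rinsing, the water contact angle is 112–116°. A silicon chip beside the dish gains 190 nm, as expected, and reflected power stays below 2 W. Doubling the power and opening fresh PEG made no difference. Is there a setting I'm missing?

I suspect too much PEG rather than a reactor setting. In a 90 mm dish, 2 mL is about 300 μm deep, and you need about 20 to 30 μm. Above roughly 50 μm, the skin fails to close or survive casting, probably because its wrinkles cannot rest on the dish floor. That leaves you with bare PDMS, which matches 112–116°. Your chip and reflected power show that the reactor is working.

For the next run, I would do the following:

1. Treat the dish with oxygen or air plasma for about a minute, weigh it, then immediately flood it with about 6 g of PEG.
2. Drain it facing downward at about 35° under vacuum for 60 minutes, which also degasses it. Wipe the walls and reweigh, adjusting the draining time to leave 0.14 to 0.21 g.
3. Level the dish and return to your original power. Check under glancing light that PEG covers the whole base. Use argon plasma before and after deposition to help bond the film to the PEG and PDMS.
4. Look for a closed, matte skin. If it is clear or only locally cloudy, drain the next dish longer. If no skin forms at the right depth, try faster deposition or a more viscous PEG.
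5. Degas the PDMS separately and pour it promptly and gently from just above the surface. Let it set overnight at room temperature, then finish at 60 °C for about four hours.
6. Release it under water, rinse, and measure several spots that day. Flakes in the water suggest that the film formed but detached.

Water should now spread readily. If the angle drops only partway, you may have transferred the film with little PEG attached, and plain ethylene plasma polymer is not very wettable. Recheck the depth and argon pretreatment first. Adding carbon dioxide, starting near twice the ethylene flow, makes the film more polar, though deposition will slow.

If you need substrates meanwhile, give ordinary cured PDMS 30 to 60 seconds of oxygen plasma, keep it under sterile water, and coat it with fibronectin or collagen that day.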